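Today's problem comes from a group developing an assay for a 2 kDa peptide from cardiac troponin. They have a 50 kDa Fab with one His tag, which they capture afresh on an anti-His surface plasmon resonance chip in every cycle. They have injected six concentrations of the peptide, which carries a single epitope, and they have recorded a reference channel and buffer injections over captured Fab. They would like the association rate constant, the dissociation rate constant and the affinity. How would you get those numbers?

Think about how these curves are made. The instrument senses surface mass, so you see peptide gained minus Fab lost. Subtracting a blank removes that loss only if Fab leaves equally fast in both cycles. But antigen binding can apparently release extra Fab, and your blank contains no antigen. With these masses, losing 1% of the Fab cancels a quarter of the maximum peptide signal.

So first subtract the reference channel and the Fab-loaded blanks, and look. Does association peak and then sag? Does dissociation end below baseline? If neither happens, fit globally to a 1:1 model. If either grows with concentration, rule out peptide binding to the reference. With a clean reference, suspect Fab loss and abandon the global fit, because forcing decay to zero should inflate kd, while the premature plateau distorts ka.

Instead, take the phases separately. Cut each association curve at its plateau, before the downturn, and fit R = Req × (1 − exp(−kobs × t)). Plot kobs against molar concentration C and fit kobs = ka × C + intercept. Your slope is ka.

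Next, restart the clock at the end of injection and fit R = A × exp(−kd × t) + offset. Let that offset go negative, because lost Fab has lowered the baseline. Then KD = kd/ka. If the rates are too fast to resolve, fit the plateaus before any downturn to Req = Rmax × C/(KD + C), and report only KD.

The mechanism is unproven and this remedy lacks independent validation, so test your answer. You want linear kobs, an intercept compatible with kd, and no rise in kd with concentration. Shift the windows and drop the highest concentration. If estimates move or residuals curve, repeat with biotin capture. Finally, report your exclusions, antibody format and capture method, and measure the format the assay will use, since affinity can differ severalfold.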